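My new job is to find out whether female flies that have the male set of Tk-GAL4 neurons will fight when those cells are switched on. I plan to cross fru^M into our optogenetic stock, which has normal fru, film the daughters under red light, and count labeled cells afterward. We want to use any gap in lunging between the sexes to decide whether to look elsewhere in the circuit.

I could end up blaming other circuitry when my females simply lack the full labeled set. These daughters would be fru^M/+, which falls short for unknown reasons; fru^M/fru^4-40 gives the male number. For any other neurons, I'd have to compare both with males. I'll also avoid fru^FLP, which limited evidence shows to be hypomorphic. Even with all the cells, females keep female doublesex and lunge only sparsely, so I shouldn't expect male fighting. I'll put the deficiency into our stock, confirm counts against identically labeled males, and measure the behavioral gap in those females.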